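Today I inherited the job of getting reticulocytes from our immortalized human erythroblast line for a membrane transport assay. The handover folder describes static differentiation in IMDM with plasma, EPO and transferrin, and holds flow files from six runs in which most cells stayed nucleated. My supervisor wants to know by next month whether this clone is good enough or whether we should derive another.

I cannot judge the clone yet, since all six runs used one basal medium. Primary erythroblasts can be held back by IMDM even with 10% plasma present. In human plasma-like medium (HPLM), whose nutrients and salts are closer to blood, they tend to enucleate about twice as often by day 8 and leave more cells. That benefit is unproven for immortalized lines, so I need to test it.

I will split three independent cultures between the two bases, keeping density and the line's induction steps the same. Both get holo-transferrin at 500 µg/mL, EPO at 3 U/mL and human serum at 2%, which is enough for primary cells in HPLM. I must not remove the serum without replacing its cholesterol. Feeds fall on days 3 and 6.

Around day 8 and at our usual endpoint, I will measure the CD235a-positive, DRAQ5-negative fraction, multiply by viable cells and divide by input. That yield will guide my recommendation. For now, I will label the old rates with their medium and day, and flag IMDM as a possible limit.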